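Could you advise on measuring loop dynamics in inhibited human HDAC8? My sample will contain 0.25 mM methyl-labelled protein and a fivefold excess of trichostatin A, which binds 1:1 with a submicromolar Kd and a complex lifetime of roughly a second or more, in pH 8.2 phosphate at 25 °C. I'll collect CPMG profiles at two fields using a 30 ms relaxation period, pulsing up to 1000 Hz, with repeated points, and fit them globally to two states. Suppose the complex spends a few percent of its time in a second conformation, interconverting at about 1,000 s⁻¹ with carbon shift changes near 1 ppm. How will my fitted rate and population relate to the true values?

I first want to check that this motion falls within the CPMG window. A 1 ppm carbon shift is roughly 940 to 1,260 rad/s at 600 to 800 MHz, comparable to the exchange rate. A 3% population would give dispersions of roughly 15 s⁻¹, largely quenched by 1000 Hz pulsing. In this intermediate regime, two fields can separate population from shift difference.

Could inhibitor release and rebinding masquerade as loop motion? With about 1 mM free trichostatin A and a submicromolar Kd, under 0.1% of the enzyme is empty. Rebinding could be fast enough to fall in the CPMG window, but its contribution to relaxation cannot exceed the off-rate, about 1 s⁻¹ or less. Mimicking the expected signal would require dissociation at least ten times faster, so I can dismiss this.

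The method was developed on small, soluble proteins and relies on signal surviving the relaxation period, with isolated spins and no competing exchange. HDAC8 is larger, at about 42 kDa, but isolated labelled methyls relax slowly enough for 30 ms, especially on a deuterated background. Its zinc is diamagnetic, and methyl protons don't exchange with water, so pH 8.2 doesn't cause the losses it would for amides.

I expect your fitted rate and population to match the true values within error, near 1,000 s⁻¹ and a few percent, with rough uncertainties of 10 to 20% given good signal. They will describe motion within the inhibited complex, with the fitted rate being the sum of the forward and reverse rate constants.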